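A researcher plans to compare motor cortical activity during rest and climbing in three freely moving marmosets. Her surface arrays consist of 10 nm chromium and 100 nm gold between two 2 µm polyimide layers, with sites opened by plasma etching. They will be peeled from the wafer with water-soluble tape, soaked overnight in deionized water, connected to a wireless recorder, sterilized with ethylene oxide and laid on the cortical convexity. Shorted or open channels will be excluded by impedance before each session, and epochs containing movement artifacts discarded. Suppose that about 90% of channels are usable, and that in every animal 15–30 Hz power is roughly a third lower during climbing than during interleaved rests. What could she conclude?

The electrodes report voltage from summed cortical currents, so lower power could reflect either less synchronized activity or poorer transmission. Tracks cracked during peeling or placement could degrade transmission. However, the metal lies between equal polyimide layers, near the plane of zero bending strain. Even a 100 µm bend radius would strain it by only roughly 0.05%, well below the percent or so associated with cracking. Open tracks are excluded, and stable damage would affect both conditions. To mimic the result, damage would have to reduce amplitude reversibly by about 18% during climbing in all three animals, which is implausible.

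Residual movement and muscle signals could survive epoch rejection, but these usually add power and would tend to hide a decrease. If cortical activity were unchanged, climbing should therefore give equal or higher power. Interleaving the rests also makes slow drift an unlikely explanation.

She can conclude that climbing is accompanied by roughly one-third lower 15–30 Hz power over the sampled motor cortex in these three marmosets, consistent with movement-related beta desynchronization. This applies to the retained epochs and does not establish that the change is specific to climbing over other movements.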